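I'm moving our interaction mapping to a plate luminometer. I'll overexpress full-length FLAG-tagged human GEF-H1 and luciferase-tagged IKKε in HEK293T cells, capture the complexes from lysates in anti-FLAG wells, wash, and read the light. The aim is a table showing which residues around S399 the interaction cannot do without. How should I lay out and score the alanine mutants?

The usual layout puts each mutant beside wild type and scores dark wells as essential residues, but a well can go dark through regulation. S399A loses IKKε at least partly because inhibitory S886 becomes more phosphorylated, and binding comes back when S886A is added. That happens in the cells, so changing the detector won't spare me.

Each plate needs wild type, S886A, and every motif mutant with and without S886A. I'll subtract no-bait luminescence and divide by captured GEF-H1. I'll also blot parallel precipitates for bait and phospho-S886, since the light tells me nothing about that site.

Singles get scored against wild type. Doubles get scored against S886A, which already binds more IKKε and could otherwise hide a defect. If phosphorylation climbs and the double matches S886A, I'll read the loss as pointing to regulation. Recovery without that climb would suggest compensation, while a double that stays dark could reflect contact, folding or another regulatory site.

Even partial recovery will go in my table as “not essential, may contribute.”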